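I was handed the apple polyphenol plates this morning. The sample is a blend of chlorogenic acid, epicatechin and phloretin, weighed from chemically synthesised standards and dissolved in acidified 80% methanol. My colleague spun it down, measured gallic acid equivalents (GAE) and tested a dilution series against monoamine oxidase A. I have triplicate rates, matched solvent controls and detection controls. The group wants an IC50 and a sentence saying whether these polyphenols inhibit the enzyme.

Before crediting the polyphenols, I need to know what else could be in the tube. When apple flesh is extracted in this solvent, thaumatin-like protein stays in the supernatant and gives a Coomassie band near 33 kDa. That protein fraction inhibits monoamine oxidase A too, so a flesh extract would need a gel and a separation before I assigned its activity.

This blend was weighed from synthetic standards, though. No fruit tissue went into it, so there is no source of apple protein. A gel or sizing column would add nothing, and the ordinary analysis is right.

I will check the detection controls for signal interference, subtract background and express each rate as a percentage of its matched solvent control. Then I will fit a four-parameter logistic curve against log concentration, making sure the doses bracket half inhibition. I will report the IC50 in GAE with its confidence interval and the blend's composition. If inhibition rises with dose and the controls are clean, I can write that this polyphenol mixture inhibits the enzyme in vitro.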